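Plating yeast is meant to count cells, one for each colony. Candida lacking a wall-cutting enzyme stays in clumps in rich broth, so each colony represents several cells and the count falls short. On a nutrient-poor agar the cells separate, for unknown reasons. Whether one object means one unit can therefore depend on its surroundings.

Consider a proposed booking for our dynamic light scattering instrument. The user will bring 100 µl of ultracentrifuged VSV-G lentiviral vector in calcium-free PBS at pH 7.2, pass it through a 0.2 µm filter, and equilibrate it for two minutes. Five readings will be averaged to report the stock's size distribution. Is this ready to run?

The plan relies on particles being separate in the chosen liquid. If they associate, both filter and instrument treat each group as one large body. PBS here corresponds to the broth, and virions to the clumping cells. The filter would remove the groups, leaving a reassuring profile that misrepresents the stock.

Please revise it. When serum is scarce relative to virus, this vector self-aggregates near 400–500 nm, even in neutral, calcium-free buffer. Filtration can cost about half its p24 capsid protein, so filter only the buffer for routine sizing. The vector clusters can be separated after harvest. Titrate spare aliquots with up to 10% serum at several dilutions, below pH 7.4, alongside serum blanks. A receding large peak, with p24 now passing a test filter, identifies the clusters.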